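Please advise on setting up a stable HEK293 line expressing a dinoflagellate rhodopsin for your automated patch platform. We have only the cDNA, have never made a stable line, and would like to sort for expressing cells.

We suggest checking for photocurrent by transient transfection first, because many algal rhodopsins reach the HEK293 surface poorly. Clone a human codon-optimized version, minus any predicted targeting peptide, followed by the Kir2.1 trafficking signal, a fluorescent protein and the Kir2.1 ER export signal, in that order. Even small C-terminal tags can silence some rhodopsins, so also test an untagged version with an IRES reporter for sorting. Add 1 to 5 µM all-trans retinal overnight and patch manually at 48 hours. If both are weak, try an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1 to 105) to aid surface delivery. The best design varies, so choose by photocurrent.

For a first stable line, use Flp-In T-REx 293 cells, which give inducible expression from one site and limit toxicity. Put the construct in pcDNA5/FRT/TO and cotransfect with pOG44 at 1:9. After 48 hours, select with about 100 µg/mL hygromycin, confirmed by a kill curve, maintaining blasticidin and omitting Zeocin. Colonies take two to three weeks, and an untransfected dish should die completely.

Pool the colonies, induce for 24 hours with 0.1 to 1 µg/mL doxycycline, and sort live, single, fluorescent cells against the parental line. Expand without inducer, test for mycoplasma and freeze early stocks. Allow two to three months overall.

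If currents are too small, piggyBac gives more copies, though you should then screen clones by photocurrent, since brightness can reflect trapped protein. Before cloning, send us the expected absorption peak so we can check it against the illumination available.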